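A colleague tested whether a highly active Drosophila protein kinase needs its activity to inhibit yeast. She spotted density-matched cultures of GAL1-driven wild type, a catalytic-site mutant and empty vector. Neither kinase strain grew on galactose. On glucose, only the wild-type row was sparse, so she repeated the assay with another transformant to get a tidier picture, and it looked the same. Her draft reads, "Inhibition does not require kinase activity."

Plates like these can arise when GAL1 leaks enough active enzyme on glucose to hinder growth, while galactose produces enough mutant to stop it too. Her untidy control is therefore the informative comparison. She should score wild type against mutant on glucose, with vector as the reference, counting k fivefold steps as roughly 5^k-fold. Provided a blot shows that the mutant is made, the repeated gap supports catalytic dependence. Why the induced mutant inhibits remains uncertain, and assaying its residual activity would help decide.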